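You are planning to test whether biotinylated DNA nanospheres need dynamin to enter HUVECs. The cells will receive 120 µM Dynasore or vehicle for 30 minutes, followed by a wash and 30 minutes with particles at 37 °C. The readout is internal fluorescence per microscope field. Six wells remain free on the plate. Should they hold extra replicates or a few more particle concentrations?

How much a cell takes up depends on how much it binds. Dynasore pretreatment lowers surface signal along with internal signal in this system, so extra replicates would only sharpen an ambiguous number.

1. Give the spare wells vehicle and decreasing particle concentrations, because you may need a control with less bound material.
2. Wash, fix in 4% paraformaldehyde, wash again and apply streptavidin-AF488 for 30 minutes. Staining before permeabilisation marks the outside particles.
3. Wash four times in PBS, permeabilise with 0.5% Triton-X for 15 minutes and apply streptavidin-AF647 for 30 minutes to reveal those inside. Make both stains in PBS with 1% BSA.
4. Count nuclei and calculate signals per cell and per cell area, since sparse or shrunken cells dim a field. If you find either, repeat more gently or with less drug.
5. Compare each dye only with its own vehicle value, because different dyes have different scales.
6. If healthy cells lose surface signal, try matching them to the dilution with equal surface staining. Credit only the remaining uptake gap to impaired entry, and assign no pathway if none remains.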